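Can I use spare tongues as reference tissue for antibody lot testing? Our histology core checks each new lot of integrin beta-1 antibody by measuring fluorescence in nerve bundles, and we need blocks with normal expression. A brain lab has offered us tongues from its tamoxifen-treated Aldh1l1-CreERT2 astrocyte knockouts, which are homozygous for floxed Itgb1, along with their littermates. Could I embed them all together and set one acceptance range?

Sort the tongues by genotype and set your range using only Cre-negative mice. Despite its reputation as an astrocyte marker, Aldh1l1 is detected in S100-positive Schwann cells of the tongue, and this driver can lower a floxed protein in tongue nerves. Schwann cells make integrin beta-1, so expect dimmer bundles in the knockouts. Pooling them could let a weak antibody lot pass. The evidence covers just one floxed protein, and the effect in healthy tongue is uncertain. You can check by staining both genotypes with one lot and comparing intensity within S100 outlines.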